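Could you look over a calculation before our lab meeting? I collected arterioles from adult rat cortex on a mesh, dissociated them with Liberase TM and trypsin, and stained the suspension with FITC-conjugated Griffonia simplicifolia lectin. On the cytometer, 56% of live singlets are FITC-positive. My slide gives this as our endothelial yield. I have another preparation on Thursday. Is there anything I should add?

Change the slide to "Lectin-positive cells, presumptive vascular smooth muscle (%)". Although this lectin is a familiar endothelial marker in mouse brain, in rat arterioles digested your way it has been seen to label smooth muscle and leave CD31-positive endothelium unstained. Your 56% probably describes the wrong cells and could overstate endothelium twofold or more.

The evidence is limited and results vary between labs, so use Thursday's preparation to check.

1. Stain an aliquot with lectin-FITC, anti-CD31-PE, a viability dye and anti-CD11b in a separate color.
2. Plot lectin against CD31, expecting two single-positive populations. If many cells carry both labels, lectin alone cannot identify smooth muscle in your hands.
3. Take your endothelial yield from the CD31 gate.
4. For smooth muscle, divide the lectin-positive, CD31-negative, CD11b-negative count by all live singlets and multiply by 100.
5. Sort those cells for quantitative RT-PCR. Compared with whole cortex and the antibody-positive cells, they should be enriched for Acta2 and Myh11 and depleted of endothelial, myeloid, glial and neuronal markers.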